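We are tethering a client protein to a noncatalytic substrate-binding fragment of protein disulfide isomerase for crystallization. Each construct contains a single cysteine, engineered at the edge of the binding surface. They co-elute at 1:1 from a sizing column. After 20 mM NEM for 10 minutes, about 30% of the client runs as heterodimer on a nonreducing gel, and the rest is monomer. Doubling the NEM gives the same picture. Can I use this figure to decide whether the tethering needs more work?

Dismissing the 30% as a gel artifact would send you into crystallization with a mostly untethered sample. A gap between association and linkage is suspicious when an isomerase binds through a two-cysteine active site. There, a buried resolving cysteine can apparently evade NEM and undo the bond on unfolding. Your constructs have one cysteine apiece, so a tethered pair has no spare thiol to do that. You can read the gel normally.

1. Keep your present blocking conditions, and load equal amounts of reduced and nonreduced sample within the stain's linear range.
2. Calculate the tethered fraction as 1 − (nonreduced client monomer intensity ÷ reduced client monomer intensity).
3. If that confirms about 30%, take it as your yield. Noncovalent binding to the fragment reasonably explains the 1:1 elution.
4. Improve the coupling by varying oxidation time, redox buffer or cysteine placement, and follow progress with the same assay.

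So yes, the tethering needs more work, and you need no special quench or trapping mutant to measure it.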